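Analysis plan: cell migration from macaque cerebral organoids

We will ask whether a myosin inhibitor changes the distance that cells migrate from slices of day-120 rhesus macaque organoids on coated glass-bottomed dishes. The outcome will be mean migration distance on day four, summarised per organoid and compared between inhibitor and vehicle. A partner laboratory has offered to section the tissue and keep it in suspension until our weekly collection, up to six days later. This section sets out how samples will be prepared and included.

The six days in suspension matter most, because a slice that does not attach yields no migration distance. Mature human brain organoid slices attach to coated glass in microfluidic chips when fresh, and fail after days or weeks of floating. That comes from practical experience and has no confirmed explanation. Whether macaque slices in dishes behave alike is unknown, so we will cut fresh by default and test the offered delay before relying on it.

Preparation. Organoids will remain intact until plating day. We will cut 200–250 µm slices, allow 1–3 hours of incubator recovery, and plate, following the schedule that works for human tissue. We will accept some core necrosis as the cost of keeping them whole.

Inclusion. A dead or missing centre will not exclude a slice. In human cortical organoids the core tends to fall away, leaving a ring that attaches and sprouts. We will record central holes and measure from the outer edge.

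Pilot. Using several organoids from one batch, we will slice half six days early and float the slices. The other half will be sliced on plating day. About ten slices per group will be plated identically, without inhibitor. We will count attached slices after the day-two medium change and inspect outgrowth on day four. The pilot addresses whether storage matters, and we will draw no conclusion about mechanism from it.

Main analysis. Slices from each organoid will be divided between inhibitor and vehicle. We will report the number attached out of the number plated in each arm, and compare distances within organoids. Lost slices will not be scored as zero migration.

Decision. If both pilot groups fail, we will check coating, handling and tissue health and repeat. If both attach and sprout well, we will accept the partner's offer. If stored slices do clearly worse, we will collect whole organoids and section them on the day of plating.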